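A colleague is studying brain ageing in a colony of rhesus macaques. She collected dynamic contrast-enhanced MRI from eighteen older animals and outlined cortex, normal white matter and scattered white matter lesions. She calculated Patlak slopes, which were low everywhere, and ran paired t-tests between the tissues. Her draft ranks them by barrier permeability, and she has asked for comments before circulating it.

The ranking describes leakage per tissue volume and should be relabelled. Each slope (PS) is approximately permeability multiplied by vessel surface, and richly supplied cortex will collect more gadolinium even if its walls are just as tight.

The main revision is to bring in plasma volume (vp), the intercept of the same fit. She should first remove voxels with a fluid probability greater than 0.05, then obtain PS and vp from each animal's mean regional curves. Both deserve a regional summary. Human laboratories disagree about the direction of vp in lesions, and macaques may differ again, so she needs to look for herself. Plotting PS against vp will reveal whether the tissues overlap and follow similar straight lines. If cortex lies wholly apart, its adjusted contrast will rest on extrapolation.

She should then fit `mmrm(PS ~ region + vp + us(region | animal), data = d)` and the same model omitting vp. The paper needs the contrasts and confidence intervals from each, together with the effect of vp.

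A lesion excess that withstands adjustment would favour increased permeability without settling it. Losing that excess would not show a healthy barrier. Where vessels have become fewer and wider, there is more plasma for each unit of surface, and the covariate can absorb a true change in the walls.

I would request four further checks. She should enter vp as an animal mean plus a regional deviation, and include age, sex and recorded vascular risks. She should also match lesions to one of three equal-volume bands of normal white matter, defined from voxel distances by d_cortex / (d_cortex + d_ventricle). Lastly, an extended Tofts fit would show whether the association between PS and vp depends on the kinetic model.

Her discussion should acknowledge that vp is noisy, and that a true permeability ranking requires PS divided by separately estimated surface.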